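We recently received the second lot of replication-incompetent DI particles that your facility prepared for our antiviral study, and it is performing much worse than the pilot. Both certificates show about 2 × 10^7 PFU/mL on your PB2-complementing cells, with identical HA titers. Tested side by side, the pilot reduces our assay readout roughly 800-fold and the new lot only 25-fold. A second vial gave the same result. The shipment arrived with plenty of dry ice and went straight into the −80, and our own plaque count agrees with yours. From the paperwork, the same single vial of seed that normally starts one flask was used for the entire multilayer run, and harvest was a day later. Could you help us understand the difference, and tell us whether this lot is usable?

Our best bet is that the new lot carries less of the intended DI RNA per particle because it was grown at much lower multiplicity. Please hold it back from the study for now. PFU and HA don't measure interference, and your checks largely exclude shipping damage. We would consider these causes, in order:

1. The DI segment was lost or displaced. Our cells supply PB2, so particles lacking that segment should still grow, plaque and hemagglutinate, without interfering. With one vial stretched over a multilayer vessel, most early infections involve one particle, so co-infection rarely restores the segment and particles lacking it can accumulate. This is likely but unproven, so compare both lots and the seed by replicate RT-qPCR for the DI junction relative to segments 5 and 8. A lower ratio would support this, and sequencing would reveal altered variants.
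2. The pilot had extra activity from other defective RNAs or interferon. If ratios and sequences match, compare the lots after pelleting and washing the particles. Purify future lots if that closes the gap.
3. The later harvest damaged particles, although matching PFU makes this less likely.

Start with the qPCR and a threefold dilution series of both lots in your assay, since 800-fold versus 25-fold inhibition need not mean a 32-fold potency difference. We should also exclude replication-competent virus on noncomplementing cells.

If that test is clean, the sequence is correct and the curves are parallel, an adjusted dose could serve for exploratory work. For the study, we should remake it from original seed at the pilot's inoculum per cell and harvest time, with DI ratio and potency testing before release. That test should include a low challenge multiplicity, such as 0.01, because a heavy challenge can hide differences between lots.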